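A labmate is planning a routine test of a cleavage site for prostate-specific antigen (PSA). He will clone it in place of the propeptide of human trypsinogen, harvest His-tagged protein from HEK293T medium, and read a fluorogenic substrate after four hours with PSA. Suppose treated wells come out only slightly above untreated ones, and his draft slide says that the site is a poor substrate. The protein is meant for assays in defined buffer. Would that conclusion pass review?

Exchanging the propeptide for the new site is the usual design, but it changes two things at once. It introduces the site and removes an acidic segment whose loss can sharply lower trypsin activity after activation. His weak wells therefore cannot show that the sequence is at fault.

He should restore the entire native propeptide between the signal peptide and the PSA site, leaving the cut directly before the first isoleucine of mature trypsin. That arrangement can deliver roughly fourfold more activity per milligram after four hours, although the figure comes from one PSA site and his may differ. It also remains activatable by enterokinase, which his buffer lacks.

Both versions need identical C-terminal tags and a blot to compare secretion. He should then incubate equal amounts at 37°C, with and without 10 μg/mL PSA, comparing Vmax at four hours and tracking cleavage and activity out to 24 hours. If neither responds, a free peptide will test the site and the PSA themselves. Until then, the conclusion should come off the slide.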